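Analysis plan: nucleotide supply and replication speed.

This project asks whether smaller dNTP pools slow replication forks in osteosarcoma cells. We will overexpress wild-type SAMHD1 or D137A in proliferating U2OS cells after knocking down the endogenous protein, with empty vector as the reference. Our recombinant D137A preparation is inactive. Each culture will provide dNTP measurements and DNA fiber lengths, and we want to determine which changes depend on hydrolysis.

We will add the catalytic mutant D207N, at matched expression, as the hydrolysis-null control. D137A cannot fill that role, because this allosteric mutant can deplete dNTPs when overexpressed despite its inactivity in vitro. We expect it between vector and wild type.

For each dNTP, we will report R = (vector − mutant) / (vector − wild type), with uncertainty across independent transfections. Zero indicates no depletion, and one indicates wild-type depletion. Because findings vary between laboratories, a pilot will locate D137A and check that D207N lies near zero before we interpret fork speeds.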